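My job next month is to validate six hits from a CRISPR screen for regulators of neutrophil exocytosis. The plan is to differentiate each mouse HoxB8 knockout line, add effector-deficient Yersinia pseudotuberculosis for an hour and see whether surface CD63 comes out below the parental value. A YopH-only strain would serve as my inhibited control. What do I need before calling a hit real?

Dim cells won't be enough. Losing BTK, SYK, SLP-76 or PLCγ2 makes these cells dimmer at rest while leaving their fold response intact or larger, and my hits might do that too. My inhibited control needs thought as well. With YopH, I should expect myeloperoxidase (MPO) release to be shut off but CD63-positive cells to drop only by about half, though those expectations come from different assays with different bacterial loads.

So I'll lay out infected and uninfected wells for every line and treatment. I'll spin the plate, take the liquid for MPO and stain the pellets, which ties both numbers to one infection. I want three independent runs.

For each readout, I'll divide by the line's own resting value to get the fold response and subtract that value to get the added signal. I need the subtraction because a dim line can multiply normally and still add little. Inhibition is then one minus the ratio of its added signal to that of parental cells given effector-deficient bacteria.

If a line starts low, I'll permeabilize it and stain total CD63. As long as the parent is well clear of background, a similar or stronger signal tells me the protein isn't in short supply. I'll also check the shift with an independent knockout, in case the clone is odd.

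Is adding MPO certain to give me the right answer? No. It rises only around twofold, compared with roughly fivefold for CD63 intensity, so a little remaining release could escape it. I can't assume it orders my hits more accurately, either. What it gives me is a way to see disagreement.

I'll accept hits that inhibit both readouts to a similar degree. For any gap larger than my run-to-run noise, I'll measure elastase and keep the gene as a release regulator only if the cargo supports it.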